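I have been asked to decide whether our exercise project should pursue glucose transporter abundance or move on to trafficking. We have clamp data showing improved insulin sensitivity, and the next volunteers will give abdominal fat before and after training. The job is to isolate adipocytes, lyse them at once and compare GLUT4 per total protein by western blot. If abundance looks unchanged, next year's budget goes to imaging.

The usual first move would be to digest in buffer containing bovine serum albumin (BSA), then rinse well. I cannot rely on that, because albumin can survive three additional rinses. A mere 5 µL of 2% BSA carries 100 µg of protein, enough for ten lanes.

My real load would be the nominal load × (1 − f), where f is albumin's share of measured protein. If f happened to be higher after training, a real GLUT4 increase could vanish and we would fund the wrong work. I could also end up quantifying nonspecific antibody binding to albumin at 60–65 kDa instead of the transporter near 54 kDa.

So I will keep BSA out from the start. I will digest in albumin-free buffer with 0.05% collagenase I for 45–60 minutes at 37°C, filter, wash three times without albumin and lyse.

There is only slight evidence that recovery holds up this way. Before the volunteers arrive, I will process a spare biopsy both ways, compare cell yields and see whether any supposed GLUT4 band follows the anti-BSA signal.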